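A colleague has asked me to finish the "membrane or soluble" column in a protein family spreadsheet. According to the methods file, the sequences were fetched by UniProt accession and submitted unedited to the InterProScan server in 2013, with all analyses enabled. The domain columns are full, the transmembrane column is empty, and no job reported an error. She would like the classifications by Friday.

The words "UniProt", "unedited" and "2013" make me pause. Back then, the server could recognize an exact database sequence and return its domains with no transmembrane predictions, while a copy differing by one residue got them. Licensing was blamed, and stored matches were probably responsible. Enabling everything does not show that everything ran, so this column could be empty even if every protein is anchored.

I will enter "undetermined" throughout, then feed the originals straight to TMHMM and SignalP.

If she prefers an InterProScan workflow, I need lookup disabled and the predictors installed. My fallback is a logged conservative replacement in a disposable copy, clear of the ends, catalytic motifs and hydrophobic runs. I have no failure rate and little evidence about other versions, so I would first try a familiar membrane protein both ways and see whether its helices depend on the edit.

After that, I need homolog alignments to catch missing ends, and SignalP's verdict on any N-terminal helix. A protein earns "predicted soluble" once it is complete and a real run finds no anchor.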